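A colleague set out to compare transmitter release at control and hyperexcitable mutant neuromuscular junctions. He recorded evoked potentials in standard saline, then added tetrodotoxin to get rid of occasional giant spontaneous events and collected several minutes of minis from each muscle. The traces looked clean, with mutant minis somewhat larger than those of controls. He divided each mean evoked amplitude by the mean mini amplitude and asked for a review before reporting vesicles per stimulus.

Most people would first block the giant events and trust what remains, just as he did. However, minis at hyperexcitable synapses can stay enlarged after that treatment, probably because several vesicles still fuse together. His ratio could be roughly 40% too low. Removing calcium, loading BAPTA-AM or switching to medians would not reliably rescue it.

He should keep his mean evoked amplitude, V, and replace the denominator. In fresh preparations without tetrodotoxin, he should reduce calcium until about four stimuli in five fail, so that nearly all successes are single vesicles. A reasonable start is 0.14 mM, but every genotype needs its own titration. A mutant can still release a couple of vesicles per stimulus there and may require 0.1 mM or below.

Next he should stimulate several hundred times, until he has about 100 successes. The stimulus must be comfortably above threshold, or missed nerve excitation will pass for failed release. Only responses at the proper latency count. In their amplitude histogram, the center of the first peak above the failures gives q. The average success would overestimate it.

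The failures also give m_low = ln(trials/failures), which holds only in that saline and needs plentiful failures. Quantal content in standard saline is m = V/[q(1 − V/D)], with D equal to reversal potential minus resting potential. The bracketed correction approximately handles nonlinear summation. Resting potential and input resistance must be comparable across the two solutions.

Because the multivesicular explanation is inferred rather than directly observed, he should finish with three checks. Still lower calcium should add failures and thin out large responses without shifting the peak. The mean of all low-calcium trials, zeros included, divided by m_low should approximate q, and an excess hints at nonindependent release. Finally, a peak matching control minis supports multivesicular events, whereas one that stays higher points to larger quanta.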